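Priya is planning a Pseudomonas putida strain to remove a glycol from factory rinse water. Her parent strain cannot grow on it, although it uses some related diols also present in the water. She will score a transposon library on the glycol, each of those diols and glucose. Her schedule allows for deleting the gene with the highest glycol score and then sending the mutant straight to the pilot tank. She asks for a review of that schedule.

The schedule needs a growth test before the pilot tank, and room for a second deletion. Priya's scores will describe how mutants fare relative to the pool. With most of that pool unable to use the glycol, even a feeble grower could receive an enormous score.

She should make an in-frame deletion of the top gene and grow it beside the wild type in replicate, with the glycol as sole carbon source. She should test the other diols as well, because a deletion can impair growth on a substrate where its pool score is neutral.

If growth is poor, she should keep that mutant and look for a partner. In a Ralstonia strain on glutarate, the top deletion barely grows until a second, weakly enriched repressor is removed, and then it grows robustly. The second deletion alone gives no growth. A library with one insertion per mutant does not test such combinations. This behavior is not established for Pseudomonas or glycols, so her double would be an experiment whose outcome she must measure.

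To choose the partner, she should list all regulators with positive glycol scores, including those that trail far behind. She can filter for fitness above 1 and a t-score above 4 on at least one of the test substrates. She should then favor a gene that is strongly enriched on a related diol but not on glucose, with nearby catabolic genes or the targets of homologs pointing to a relevant pathway.

Next she should build the partner single and the double, going ahead with the double even if that single does not grow. Both singles, the double and the wild type should be compared for lag, rate and final density on the glycol and the diols. If the double also fails on the glycol, she should retest clones isolated from the enriched pool.

I recommend sending the single to the tank if it grows well enough on everything she needs. Otherwise, the pilot should wait for the results from the double.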